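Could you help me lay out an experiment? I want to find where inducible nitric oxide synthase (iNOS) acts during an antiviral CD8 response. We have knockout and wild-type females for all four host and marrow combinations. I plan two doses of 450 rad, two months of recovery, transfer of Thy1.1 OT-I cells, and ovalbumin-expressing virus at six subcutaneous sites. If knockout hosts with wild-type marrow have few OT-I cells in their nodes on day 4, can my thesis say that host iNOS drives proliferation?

A node's T cell count depends on how many cells it recruits as well as how often they divide. Under your conditions, iNOS-deficient hosts given wild-type marrow fail to trap lymphocytes, and their nodes hold far fewer OT-I cells than those of all-wild-type chimeras. Intact knockouts appear to swell normally and have about twice the wild-type number on day 4. Your chimera can therefore show a defect that the mouse you want to explain lacks. Here is how I would proceed.

1. Divide each of the four chimera types into infected and uninfected animals. Add unirradiated knockout and wild-type mice, so that you have the intact phenotype beside them.

2. Irradiate both host genotypes together, and use one preparation of wild-type marrow for all who receive it.

3. On day 4, pool the six draining nodes of each mouse, taking the matching nodes from uninfected animals. Record total cells and Thy1.1 OT-I cells.

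4. Analyse the totals first. For each type, divide the infected total by the uninfected total. If the rise is clearly smaller in knockout hosts than in wild-type hosts given the same marrow, their OT-I counts cannot be read simply as expansion. Poor recruitment might explain the low counts, but so might weak priming, and this ratio will not separate them.

5. Compare the direction of each chimera's OT-I change with that in the intact knockouts. Include the groups that swell, because wild-type hosts given deficient marrow trap lymphocytes and still have strongly reduced specific responses.

6. Use the word expansion where swelling is comparable and the chimeras fit the intact phenotype. If you need to name the responsible cell type, try cell-specific deletion without irradiation first.

If the knockout hosts' nodes fail to swell, leave the proliferation claim out of your thesis and write that the contribution of host cells, stroma included, is unresolved.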